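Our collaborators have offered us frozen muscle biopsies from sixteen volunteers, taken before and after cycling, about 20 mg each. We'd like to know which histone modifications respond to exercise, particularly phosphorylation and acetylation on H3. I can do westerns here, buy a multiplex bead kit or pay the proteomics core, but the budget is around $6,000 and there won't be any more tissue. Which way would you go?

I'd use the core for acetylation and methylation, and keep some extract for phospho westerns. Routine histone mass spectrometry surveys dozens of marks but often misses scarce phosphorylation.

1. Get a quote for 32 samples, including propionylation and analysis. About $140 each would leave $1,500 for antibodies and a pilot.

2. Pilot the whole workflow on 20 mg of spare rodent muscle before thawing any biopsies. Also ask how soon after cycling they were frozen, because phosphorylation can fade quickly.

3. Pulverize each biopsy frozen, enrich nuclei to reduce contractile protein, and extract with 0.2 M sulfuric acid. Include protease and phosphatase inhibitors and 10 mM sodium butyrate during isolation. Keep each volunteer's pair in the same batch.

4. Aliquot immediately, aiming for about 5 µg for the core and 0.5 to 1 µg per lane for H3S10ph and H3S28ph, normalized to total H3. Choose antibodies that tolerate neighboring acetylation. K9 dimethylation also blocks many S10ph antibodies and could hide a response, though that is uncertain in muscle. Check yours on S10ph and K9me2S10ph peptides during the pilot, and add an H3K9me2S10ph blot if it's blocked.

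5. Analyze paired log ratios with false discovery rate correction.

If the quote is too high, send ten or twelve pairs and use the rest to confirm hits by western. If yield is poor, use westerns alone for those two phosphosites, K9ac and K27ac. I'd choose beads only if the panel covers your marks and passes the pilot.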